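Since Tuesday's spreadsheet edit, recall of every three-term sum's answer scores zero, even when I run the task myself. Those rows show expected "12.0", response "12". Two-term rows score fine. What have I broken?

You have almost certainly changed the type or format of the answer key, so the script compares "12.0" with "12" as text and finds no match. Tuesday's edit probably introduced a formula, decimal format or pasted text in the three-term rows. If those rows load from their own sheet or column, a blank cell could also do it, since pandas, for example, reads integer columns containing blanks as decimals.

To tell which, open a CSV copy of the conditions file in a text editor. If it contains 12.0, restore those cells to plain integers. If it contains 12, the conversion happens during loading or calculation, so look for empty cells, particularly a third-term column left blank for two-term sums.

The lasting fix is to compare numbers in the scoring code. In Python, use float(response) == float(expected), catching blank or non-numeric responses and marking them incorrect. Then run one right, one wrong and one blank response for each sum type. If you cannot change the code before the next session, restore the earlier spreadsheet from version history.

Your data should be recoverable, because the responses were saved. Keep the original exports and rescore everything since Tuesday. The exception is if scoring controlled feedback, list length or a stopping rule, in which case flag those sessions, because participants experienced a different task.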